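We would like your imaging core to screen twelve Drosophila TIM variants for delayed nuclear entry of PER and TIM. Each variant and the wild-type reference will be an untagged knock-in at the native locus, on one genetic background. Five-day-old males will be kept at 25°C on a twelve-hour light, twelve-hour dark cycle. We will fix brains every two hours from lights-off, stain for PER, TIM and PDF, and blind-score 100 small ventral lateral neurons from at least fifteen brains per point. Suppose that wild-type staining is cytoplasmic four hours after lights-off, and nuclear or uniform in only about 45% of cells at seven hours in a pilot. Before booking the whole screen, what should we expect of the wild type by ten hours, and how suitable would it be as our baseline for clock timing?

Is 45% at seven hours a sign of a slow wild type? PER and TIM normally accumulate in the cytoplasm of these neurons early in the night, enter the nucleus around six to nine hours after lights-off, and are largely nuclear by ten, with PER tending to lead. Your pilot falls within that transition.

Could sampling noise change my reading? Assuming fifteen brains in the pilot and, pessimistically, that all cells within a brain behave alike, the standard error is the square root of 0.45 × 0.55 / 15, about 13 percentage points. Even two standard errors either way leaves the population partway through entry.

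Might the reference stall there? A tag could disturb transport, and a transgene could alter expression, but yours is untagged and at the native locus. The shared background controls for natural timeless alleles and other modifiers. Young males entrained at 25°C give me no reason to suspect age or temperature effects. Light-driven TIM loss should not intervene either, since ten hours is still 12 − 10 = 2 hours before dawn.

Could the scoring mislead me? Counting uniform cells along with nuclear ones means that 45% marks entry under way rather than completed, but there are another 10 − 7 = 3 hours for it to progress. PDF staining identifies the cells and outlines their cytoplasm, and blinding guards against biased calls.

Does this baseline leave room to see a delay? If its midpoint is near seven hours, your six- and eight-hour samples bracket it. A variant delayed by three hours would reach only about 45% at 7 + 3 = 10 hours, when the wild type should be nearly finished. Delays of about two hours or more should therefore show, while those under an hour may not.

What do I expect, then? By ten hours, the large majority of wild-type cells, probably 80 to 100% in my judgement, should show nuclear or uniform staining, with PER predominantly nuclear. I am confident of that pattern, though less so of the exact percentage. The wild type is a suitable baseline, and I would book the screen as planned.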